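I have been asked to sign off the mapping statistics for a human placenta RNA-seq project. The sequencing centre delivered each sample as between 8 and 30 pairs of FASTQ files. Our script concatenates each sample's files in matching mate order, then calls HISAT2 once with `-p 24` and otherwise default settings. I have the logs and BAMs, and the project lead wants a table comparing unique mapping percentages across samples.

I should count aligner processes first, and there is just one per sample. Had each delivered piece been aligned independently, each would have learned its own splice sites, probably missing alternative placements and making some multimapped reads look unique. But our files are joined before alignment, and the 24 threads share their learned junctions. These are ordinary unsplit runs, however many files arrived. I will take each log's percentage of pairs aligned concordantly exactly once, label the column accordingly, and compare the samples as usual. Nothing needs realigning.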